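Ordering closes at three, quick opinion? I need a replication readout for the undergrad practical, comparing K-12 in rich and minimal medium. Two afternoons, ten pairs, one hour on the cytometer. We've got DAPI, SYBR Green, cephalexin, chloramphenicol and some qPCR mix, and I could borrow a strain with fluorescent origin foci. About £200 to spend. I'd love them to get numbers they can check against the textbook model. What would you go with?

I'd do replication runouts with SYBR Green, which gives countable chromosome peaks on a standard 488 nm cytometer. Order a little rifampicin, plus tubes and 0.2 µm filters if needed, which should fit your budget. Chloramphenicol at about 200 µg/mL is a fallback if you miss the deadline, but it can let initiation continue longer, so students should treat those counts as upper bounds even with clean peaks. The bias may not hold everywhere, so check against rifampicin on a split culture when you can.

1. Before class, grow cultures at 37 °C in LB and M9 glucose to OD600 0.1 to 0.2.
2. On afternoon one, students add rifampicin at 300 µg/mL and cephalexin at 15 µg/mL, then measure doubling times on diluted, untreated cultures.
3. After three to four hours of shaking, have a demonstrator fix the samples in 70% ethanol and refrigerate them.
4. On afternoon two, students wash, resuspend at matched densities in filtered buffer and stain with SYBR Green I at 1:10,000 for 20 to 30 minutes. Twenty samples at two minutes each will fit your slot.
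5. They compare mean origins with 2^((C+D)/doubling time). With C+D at 60 minutes, doubling times of 25 and 60 minutes predict about 5.3 and 2 origins.

Do one rehearsal to save the cytometer settings and bank spare fixed samples, including a slow-growing culture to identify the one- and two-chromosome peaks. Add RNase A if the peaks are broad.

If the cytometer falls through, ori/ter qPCR is the best backup, though it needs primers and tests only C. I'd skip the foci, since overlapping origins cause undercounting.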